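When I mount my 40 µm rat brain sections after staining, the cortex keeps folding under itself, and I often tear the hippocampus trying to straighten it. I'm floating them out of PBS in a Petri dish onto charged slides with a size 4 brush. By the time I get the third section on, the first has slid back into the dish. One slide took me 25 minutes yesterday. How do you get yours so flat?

Your slide is probably too wet, so the sections never grip. Let each one stick before fetching the next, and do the unfolding while it is still floating.

- Use a deeper dish and prop the slide at about 30 degrees, with its lower part submerged. Work from the label end down, keeping mounted sections above the waterline.
- Swap the PBS for about 10 mM phosphate buffer without saline. Lower salt helps adhesion and leaves fewer crystals.
- Open the section under the surface with a soft size 0 or 1 brush. Guide it over the glass, hold its top edge lightly and slowly raise the slide so the receding liquid flattens it.
- Wick around it with tissue and wait 30 to 60 seconds, until it loses its shine.

If the cortex tucks under, dip that edge again or add a drop of buffer and let it float out. Dragging tissue across drained glass is what tears the hippocampus. For persistent curling, try a trace of Triton, about 0.01%.

If sections still escape, lay the slide flat and unfold each in its own drop, then wick it dry. Gelatin-subbed slides also hold thick sections well. Dry overnight before dehydrating for DAB, or about 30 minutes in the dark for fluorescence. With practice, five to ten minutes per slide is realistic.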